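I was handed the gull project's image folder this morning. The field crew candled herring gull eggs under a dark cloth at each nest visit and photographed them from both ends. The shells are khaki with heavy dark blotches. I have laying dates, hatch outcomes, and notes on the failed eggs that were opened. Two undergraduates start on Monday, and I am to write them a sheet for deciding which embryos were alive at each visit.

My first thought was to use vessels for life and a blood ring for death. But both are fine details, and these photographs were taken through blotched shell. Students who need to see vessels will record healthy embryos as dead. The air-cell boundary is a better bet, because it is a large feature that stays crisp in life and smears as the contents decompose.

First, I will pull reference pairs from eggs of known status at each age.

Second, I will put the main instruction at the top: "Look at the bright space in the blunt-end image. Score alive if its edge is sharp and smooth. Score not alive if the edge is fuzzy or the cavity is vague. Score unreadable if the image is poor. Never count absent vessels as death."

Third, borderline cases go to the pointed-end image, where a distinct shadow edge and uniform darkness both favor life. I will leave size off the sheet, since rotten yolk also throws a big shadow.

Fourth, I need to follow the hatched eggs to find when the boundary sharpens in gulls. Any blur before that age is inconclusive. Infertile eggs will lack a sharp edge too, so I will separate them by checking whether earlier visits show a growing, well-defined shadow.

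Fifth, both students will score a blind set containing no reference images. For each, I will calculate the fraction of living embryos called alive and of dead embryos called dead, then kappa between the two. Overall accuracy would flatter them if most eggs are alive. I will compare the cues by logistic regression against true status, accounting for scorer and repeated images of each egg.

That pilot matters because the support comes from one other species at one facility, and the boundary was never tested by itself. Before any egg is removed, an experienced worker must candle it again for arrested growth, a shifting shadow, and fluid entering the air cell on gentle tilting.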